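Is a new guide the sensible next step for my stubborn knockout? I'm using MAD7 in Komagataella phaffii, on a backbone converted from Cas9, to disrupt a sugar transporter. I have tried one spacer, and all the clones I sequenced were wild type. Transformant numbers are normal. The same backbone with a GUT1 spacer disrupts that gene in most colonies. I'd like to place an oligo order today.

**Best answer:** Yes, order new guides. A converted backbone needs rebuilding when the nuclease construct itself edits poorly, as can happen when MAD7 inherits Cas9's SV40 nuclear localization signal. Yours disrupts GUT1 in most colonies, so enough active enzyme is reaching the nucleus, and you can leave the signal and coding sequence alone.

Individual guides sometimes fail completely. Choose at least two fresh 21-nucleotide spacers early in the transporter gene, beside PAMs beginning with three thymines. Run GUT1 alongside as your positive control, and sequence the candidates to find a frameshift.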